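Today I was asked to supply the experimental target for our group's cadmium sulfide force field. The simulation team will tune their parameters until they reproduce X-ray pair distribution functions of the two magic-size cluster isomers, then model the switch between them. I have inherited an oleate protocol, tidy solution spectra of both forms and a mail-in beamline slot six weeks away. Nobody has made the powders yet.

Whatever is in my capillaries will end up in their parameters. Those spectra only describe the material before cleanup, and cleanup can turn part of an oleate batch into quantum dots. The team would then be fitting long-range order that the clusters do not have. I have no known dot fraction to subtract.

So I will build the cadmium precursor from phenylacetic acid and spend the first weeks adapting the synthesis. Not every lab finds the same thing, so I need my own evidence. On an aliquot, I will check that the band stays put and about 10 nm wide through each wash and drying, without gaining a long-wavelength tail.

Shipping is my other worry. Powder can slip from the 322 nm form to the 311 nm form at 15 °C and reverse at 50 °C, so one cold box could deliver two samples of the same isomer. I will time the conversions and arrange separate temperature control for drying, transit and measurement. I will release the data only if spectra taken afterward still match and sharp correlations end by 10–20 Å.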